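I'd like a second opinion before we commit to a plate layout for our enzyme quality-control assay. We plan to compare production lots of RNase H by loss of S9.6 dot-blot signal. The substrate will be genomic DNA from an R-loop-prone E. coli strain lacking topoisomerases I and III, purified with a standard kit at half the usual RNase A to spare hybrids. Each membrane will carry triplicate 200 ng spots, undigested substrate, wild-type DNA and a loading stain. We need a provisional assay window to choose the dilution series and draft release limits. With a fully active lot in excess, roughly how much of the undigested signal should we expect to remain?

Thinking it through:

If all the signal came from RNA:DNA hybrids, excess RNase H should bring it close to background. So the window depends on what else S9.6 recognizes in this preparation. It also binds double-stranded RNA, which RNase H leaves intact.

That seems a real risk here. Duplex and highly structured RNA resist RNase A better than single strands, especially in salt, and you are halving the treatment. A strain lacking both topoisomerases also has disturbed transcription, so it could plausibly accumulate overlapping sense and antisense RNA along with R-loops. A genomic DNA kit won't necessarily remove that material.

Would your controls expose it? Triplicates and the loading stain address spotting variation, which is a smaller concern. Wild-type DNA helps with general antibody background, but if the mutant carries more duplex RNA, a strong mutant signal over a faint wild type would look just like hybrid enrichment. Incomplete digestion should be minor with active enzyme in excess. The likely failure is therefore a high plateau that makes good lots look weak and compresses differences between them.

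I would expect a substantial fraction to remain, and would provisionally allow for half or more, possibly nearly all. I'm fairly confident that assuming a near-zero floor is unsafe, but that fraction is a planning guess and shouldn't become a release limit.

Before fixing the layout, run one pilot with untreated substrate, excess reference RNase H, RNase III, and both enzymes. Use magnesium buffer for RNase III to keep it selective for duplex RNA. If it removes the resistant signal, pretreat and repurify the whole substrate batch, then set your dilution series and limits from the RNase H-sensitive signal that remains.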